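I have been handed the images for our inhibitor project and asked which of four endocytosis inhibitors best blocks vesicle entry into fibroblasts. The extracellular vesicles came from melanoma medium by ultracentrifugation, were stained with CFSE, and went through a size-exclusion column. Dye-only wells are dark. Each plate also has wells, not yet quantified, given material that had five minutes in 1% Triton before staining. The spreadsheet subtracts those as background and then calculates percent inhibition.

These puncta come from whatever pelleted, carried protein amines for CFSE to label, and was large enough to elute early. Vesicles qualify, but so do protein aggregates. Brief Triton treatment may spare some vesicles, leave aggregates alone, or create new ones, so those wells could be about as bright as untreated wells. Subtracting them would leave me dividing by noise. The dark dye-only wells only reassure me about carryover.

Before ranking anything, I need to know whether the detergent destroyed the particles and the column removed them. I will compare treated and untreated eluates by particle count, fluorescence, and electron microscopy. Remaining bilayers would mean incomplete lysis. Fluorescent particles without bilayers would suggest aggregates and send me to a density gradient.

I also need the detergent supply. Triton molecules per lipid come to roughly 10^11 times the microliters of 1% Triton, divided by the particle count. If we used 10 µL on 5 × 10^11 particles, that is only two, which may be marginal. I will pilot more volume and longer incubation.

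For the repeat, I want buffer, dye-only, and identically processed unconditioned-medium wells, remembering that none excludes aggregates from the melanoma cells. I will dose equal eluate volumes from equal starting material and run dilutions to show that a large loss is detectable. Then I will threshold from the blanks, exclude large autofluorescent debris, and measure fluorescent area. The residual is 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations.

A low residual would support a detergent-sensitive source. A high one would not disprove vesicle entry, but I could only rank the drugs by their effect on cell-associated CFSE-labeled material, using dye-only as background. The evidence for this problem is narrow and the remedies are unvalidated, so our own eluates will have to decide.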